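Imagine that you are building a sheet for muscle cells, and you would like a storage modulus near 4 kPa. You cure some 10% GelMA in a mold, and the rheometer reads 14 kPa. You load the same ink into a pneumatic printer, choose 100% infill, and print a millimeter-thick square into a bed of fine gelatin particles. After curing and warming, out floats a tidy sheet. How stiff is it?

Your best starting guess is a little under one kilopascal. Take the molded value and divide by fifteen to twenty, remembering that the sheet could be softer still.

Many of you allowed for extra water and a few gaps, divided by three, and thought you had hit the target. But think about what the nozzle moves through. Gelatin particles probably get mixed into the ink, and on warming each leaves a hole. The infill setting cannot prevent that.

You should also expect about twice the swelling. Resist squaring that to predict a fourfold loss, because concentration scaling badly understates the softening here.

Now, our divisor is only a rough guide with little evidence behind it, and dilution or weaker curing may contribute too. So print three separate batches, remove the bath, and test them beside castings of the same ink. Use eight-millimeter punches on sandpaper-faced plates at 37 °C, one percent strain and 0.1 radians per second. Then use your own ratio, and recheck it whenever the supplier, lot or bath changes.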